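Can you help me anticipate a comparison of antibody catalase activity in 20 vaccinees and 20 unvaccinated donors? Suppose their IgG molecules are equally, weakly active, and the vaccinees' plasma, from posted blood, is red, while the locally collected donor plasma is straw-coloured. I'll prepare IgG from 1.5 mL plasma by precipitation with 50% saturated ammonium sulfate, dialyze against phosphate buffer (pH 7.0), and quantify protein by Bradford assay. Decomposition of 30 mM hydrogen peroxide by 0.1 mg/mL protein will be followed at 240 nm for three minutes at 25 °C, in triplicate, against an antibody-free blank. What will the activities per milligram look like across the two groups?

I start with what ammonium sulfate precipitation assumes. It enriches IgG from clean serum or plasma, usually for binding assays in which accompanying proteins do little harm. For a catalytic assay, those proteins must also be inactive. Red plasma tells me that erythrocytes lysed in the post, and erythrocytes are rich in catalase.

Would the preparation remove it? Much of the haemoglobin stays soluble at 50% saturation, so the pellet may look reassuringly pale, but a substantial share of catalase precipitates. At about 240 kDa, it also stays inside the dialysis tubing. Bradford cannot distinguish it from IgG, and the antibody-free blank cannot correct for it.

Is there enough to matter? As a rough estimate, red plasma contains 1 mg/mL haemoglobin or more, accompanied by around 150 units of catalase per mL. If half is recovered from 1.5 mL into about 25 mg of protein, I get 4 to 5 units per mg. At 0.1 mg/mL, that consumes over 1 mM peroxide in three minutes, lowering absorbance by roughly 0.05, and heavier haemolysis would give several times more. Straw-coloured plasma would probably contribute a tenth as much or less. Some enzyme will decay in transit, but catalase is fairly stable, and so fast that nearly all of it would have to disappear for weak antibody activity to dominate.

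I expect the vaccinee preparations to show clearly higher activity per milligram, plausibly severalfold or more, with a wide spread that tracks redness, while the donor preparations stay low. That difference would reflect red-cell catalase even though the IgG is equally active. To compare the antibodies, I would collect and promptly separate both groups' blood identically, purify IgG by protein G followed by size exclusion, and check that activity follows the IgG peak and disappears when IgG is depleted.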